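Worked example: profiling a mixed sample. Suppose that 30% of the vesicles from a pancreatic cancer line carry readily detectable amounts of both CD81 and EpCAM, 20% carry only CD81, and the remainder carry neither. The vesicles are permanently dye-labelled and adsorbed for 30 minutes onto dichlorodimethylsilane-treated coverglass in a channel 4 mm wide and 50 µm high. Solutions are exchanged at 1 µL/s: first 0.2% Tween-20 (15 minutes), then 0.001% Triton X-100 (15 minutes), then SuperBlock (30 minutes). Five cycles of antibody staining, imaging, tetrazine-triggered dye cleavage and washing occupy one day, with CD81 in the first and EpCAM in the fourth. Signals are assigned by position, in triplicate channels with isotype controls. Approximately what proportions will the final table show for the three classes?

My first question is whether repeated washing removes vesicles before EpCAM is read. The channel's cross-section is 0.2 mm², so 1 µL/s gives a mean speed of 5 mm/s and a wall stress of about 0.6 Pa. On a 100 nm vesicle, that is roughly 0.05 pN, far too little to break multipoint adhesion to hydrophobic glass. The permanent dye also lets me distinguish a lost vesicle from a negative one.

Next I wonder whether the detergents strip the antigens. Tween-20 at 0.2% is roughly thirty times its critical micelle concentration, but it solubilizes these cholesterol-rich membranes poorly, and exposure lasts only 15 minutes. Triton is harsher, but 0.001% is about 16 µM, some fifteenfold below its micellar threshold. I expect permeabilization with little protein loss.

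Finally, leftover CD81 fluorescence could make CD81-only vesicles look double-positive if both antibodies share a colour. However, each centimetre of channel holds just 2 µL and flushes in seconds, tetrazine at ordinary micromolar concentrations vastly outnumbers bound dye, and three cleavage steps separate the two stains. Even 90% removal per step would leave only around 0.1%.

I therefore expect the table to show approximately 30% positive for both CD81 and EpCAM, 20% for CD81 only and 50% for neither.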